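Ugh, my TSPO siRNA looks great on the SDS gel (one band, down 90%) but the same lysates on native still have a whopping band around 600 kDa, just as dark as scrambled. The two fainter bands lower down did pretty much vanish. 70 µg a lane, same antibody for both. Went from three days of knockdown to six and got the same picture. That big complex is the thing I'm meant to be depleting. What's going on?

That 600 kDa band is most likely non-specific background, and the two that vanished are your real TSPO. A stable TSPO pool fits poorly with 90% depletion and no change by day six. Native gels present different epitopes and complexes, so one clean SDS band doesn't guarantee specificity there.

- At 70 µg, an abundant respiratory complex can bind antibody nonspecifically. Try 10 to 20 µg, and see whether the band matches a prominent Coomassie band. Fading alone won't prove it's background, since real bands fade too.
- The signal could also come from the secondary or from haem reacting with ECL, so include a strip without primary.
- To settle it, excise that region from scrambled and knockdown lanes and run it on SDS-PAGE, looking for 18 kDa TSPO. Use the lower bands as positive controls.

If it's still ambiguous, try knockout lysate on the native gel or an antibody against another epitope. Meanwhile, quantify only the lower bands.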